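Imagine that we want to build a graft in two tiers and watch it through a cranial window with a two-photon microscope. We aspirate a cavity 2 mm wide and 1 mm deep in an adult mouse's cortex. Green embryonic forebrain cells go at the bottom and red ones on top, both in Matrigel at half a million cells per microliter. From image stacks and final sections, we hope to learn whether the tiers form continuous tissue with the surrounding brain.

Now, how much Matrigel would you use? One tier has to carry another, and you have read that a firm gel needs 3-4 milligrams of protein per milliliter, so many of you will say at least half.

Start with one fifth. One part Matrigel plus four parts medium gives about two milligrams per milliliter, and in this setting it gels and keeps the cells in place. Raise the share to a quarter or a third, and you tend to get grafts of unpredictable size, often separated from the host by gaps. Lower it to a sixth, and you can expect less graft, though possibly more vessels. Perhaps the walls and crowded cells do the supporting while a soft matrix lets things spread. That explanation remains a guess.

Let's walk through the surgery. Note the protein concentration of your lot, because a fifth of one bottle may differ from a fifth of another. Suspend each population in the cold mix. The original carrier also has methylprednisolone and 20 nanograms per milliliter of VEGF, though we can't say how much either matters. Rinse the cavity until it no longer bleeds, which usually takes five to twenty minutes.

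Pi times radius squared times depth gives 3.14 microliters, or about 1.6 per tier. Expect to need roughly another half microliter as the brain absorbs fluid. Add the green cells and wait twenty to thirty minutes, so that your foundation has set. Add the red cells, wait ten to thirty minutes, and fit the coverslip. If it is still liquid at ten, be patient.

This advice rests on little evidence, and labs have had differing outcomes. So try one to three, one to four and one to five yourselves. Two weeks on, ask how large, repeatable and evenly populated the grafts are, and whether they touch the walls. Then compare their vessels with the opposite hemisphere. And if a graft gels but leaves gaps, make your next attempt more dilute.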